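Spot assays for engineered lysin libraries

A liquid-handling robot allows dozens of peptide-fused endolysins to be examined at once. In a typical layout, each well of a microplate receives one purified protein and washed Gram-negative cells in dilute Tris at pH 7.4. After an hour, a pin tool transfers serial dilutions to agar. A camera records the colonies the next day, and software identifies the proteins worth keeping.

Allocate at least four treated wells to each protein, because a single buffer, even without salt, can mask several logs of killing. Use 20 mM Tris and HEPES, both at pH 7.4 and 8.0 at assay temperature. Either buffer identity or pH alone may decide the outcome. Spot neutralized samples at 0, 1, 3, 6 and 12 hours, and compute log10(control CFU/treated CFU) from corresponding healthy storage-buffer controls. Evidence is too sparse to recommend one buffer for every fusion, so discard only proteins that fail throughout.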